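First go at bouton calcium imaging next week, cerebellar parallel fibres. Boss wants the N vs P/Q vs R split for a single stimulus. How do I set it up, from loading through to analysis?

I would bulk load a band of fibres with a low-affinity dye and add toxins sequentially. This gives a population average dominated by boutons, with enough signal for single stimuli.

- Cut 300 µm transverse slices so the fibres run in plane. Locally perfuse Magnesium Green AM, roughly 100 µM with Pluronic, onto the molecular layer for about 10 minutes, with a suction pipette alongside to confine it. Wait one to two hours.
- Image 300 to 500 µm from the loading site, at 500 Hz or faster. Stimulate the labelled band with a glass electrode, using one 0.2 ms pulse every 30 seconds.
- Use 2 mM calcium and a constant temperature. Include 10 µM NBQX, 50 µM AP5 and 10 µM gabazine, and record the fibre volley to check that recruitment stays constant.
- After ten stable minutes, add 1 µM conotoxin GVIA for N-type, then 200 to 400 nM agatoxin IVA for P/Q, allowing 15 to 20 minutes each to plateau. Follow with 300 to 500 nM SNX-482 for R-type and finally 100 µM cadmium. Recirculate a small, oxygenated volume with 0.1 mg/mL BSA to limit peptide loss.
- Subtract background, correct bleaching with unstimulated sweeps, and average about ten trials per plateau. Divide each drop in peak ΔF/F by the original baseline response. Aim for six to eight slices from at least three animals, swapping the first two toxins in half and adding vehicle time controls.

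Expect P/Q to be largest, at roughly half, with N and the resistant component sharing the rest. SNX-482 blocks native R-type channels incompletely and also blocks Kv4, so report the SNX-sensitive and remaining cadmium-sensitive fractions separately.

If your boss means individual boutons, patch granule cells with 200 µM Fluo-5F and 20 µM Alexa 594 and use two-photon line scans, accepting a much lower yield.

Before spending any toxin, give two pulses 20 ms apart. A clearly smaller second increment suggests dye saturation, which would make you underestimate block.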